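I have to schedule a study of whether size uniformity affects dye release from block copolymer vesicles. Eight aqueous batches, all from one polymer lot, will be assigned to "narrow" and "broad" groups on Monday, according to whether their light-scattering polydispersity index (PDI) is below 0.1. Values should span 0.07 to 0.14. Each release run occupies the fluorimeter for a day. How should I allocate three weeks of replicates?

Differences in membrane chemistry would be the obvious confounder, but a single polymer lot takes care of that. What bothers me is that the groups are defined by a cutoff on a proxy, with every sample close to the line. If a proxy responds to things besides the property of interest, samples land on the wrong side, and downstream replication merely measures the wrong comparison more precisely.

PDI is my proxy for width. It responds strongly to aggregates and weakly to small particles, which is probably why vesicles mixed with spheres can score 0.08 while a far more even batch scores 0.13. Those two would swap groups. I might erase a real effect on release, or even report its opposite. Repeating Monday's readings would show only that they repeat.

A PDI below 0.1 doesn't establish narrowness, and using √PDI as a continuous width wouldn't help. The first week therefore goes to characterisation. All eight batches get transmission electron microscopy, and any containing spheres will be handled separately. All get small-angle X-ray scattering at about 1% w/w, down past the first minimum at q ≈ π/R, R being the mid-membrane radius. I will fit radius and thickness distributions separately, with smearing included, and group by relative radius spread, looking for something like 15% against 30%. Only if that contrast exists will I book the remaining ten days, divided evenly between the groups and covering independent batches before repeats.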